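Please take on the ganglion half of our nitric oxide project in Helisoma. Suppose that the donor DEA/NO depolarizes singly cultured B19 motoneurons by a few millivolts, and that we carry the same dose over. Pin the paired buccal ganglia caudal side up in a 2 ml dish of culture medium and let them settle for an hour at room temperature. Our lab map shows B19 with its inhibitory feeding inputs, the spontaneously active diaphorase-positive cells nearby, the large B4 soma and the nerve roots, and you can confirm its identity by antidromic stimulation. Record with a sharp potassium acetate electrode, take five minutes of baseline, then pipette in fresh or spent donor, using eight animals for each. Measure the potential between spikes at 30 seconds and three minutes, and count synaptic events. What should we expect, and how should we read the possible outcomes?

A cultured B19 meets the donor with little previous exposure to nitric oxide, whereas mine will have spent an hour beside active cells that probably make it. Their output could already have engaged the conductance responsible for the depolarization. I therefore think a smaller or absent response is a real possibility even if B19 is fully sensitive, although diaphorase staining cannot tell me how much is being released.

The nitric oxide I add also has other destinations. Helisoma blood contains hemoglobin, which could capture it, but dissection and transfer into 2 ml of medium should leave little behind. The sheath should not stop such a diffusible gas. DEA/NO releases over many minutes at room temperature, so exhaustion by three minutes is unlikely, though the 30-second reading may be early. Spent donor covers diethylamine, nitrite and the pipetting disturbance.

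Nitric oxide will also reach the feeding interneurons, and recruiting their inhibition could cancel or reverse a direct depolarization. My event counts and the potential between inhibitory bursts should expose much of that. They would not reveal a response that was already saturated, which would look just like insensitivity.

I will run the planned comparison and add fresh and spent donor groups whose ganglia settle in 1 mM L-NAME to suppress their own production, keeping it present during recording. Depolarization in untreated ganglia with unchanged input would be consistent with the culture result. Hyperpolarization with more synaptic events would point to network inhibition. A response that appears only after L-NAME, especially from a more negative baseline, would support masking by endogenous nitric oxide. If both conditions stay flat, I will report no detectable effect at this bath dose, leaving B19's sensitivity in the ganglion unresolved.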